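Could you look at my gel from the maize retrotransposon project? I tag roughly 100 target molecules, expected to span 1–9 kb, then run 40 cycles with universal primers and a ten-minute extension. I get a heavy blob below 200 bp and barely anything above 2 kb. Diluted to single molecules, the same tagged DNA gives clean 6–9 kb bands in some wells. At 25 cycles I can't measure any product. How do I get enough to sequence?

The blob is probably primer or adapter dimer, taking over during 40 uninterrupted cycles. Your single-molecule wells show that long templates are present and amplifiable.

I'd split the PCR into four rounds of ten cycles, keeping the ten-minute extension and using a hot-start enzyme. After each round, clean with 1.0× beads and elute in 30 µL, carrying 10 µL into fresh mix for the next. This can keep 1–9 kb products amplifying together, probably by removing primer artifacts and renewing reagents. It may behave differently in maize, so pilot it with a no-template control and compare sizes with your single-molecule wells.

If long products are still missing, spread the tagged DNA across a 384-well plate in 5–10 µL reactions, so that 100 molecules mostly get a well each. Run 40 cycles, including no-template wells. Find positives with a DNA dye, confirm sizes on a gel, and reamplify weak ones individually for 10–15 cycles. Pool roughly equimolar amounts, then remove dimer with 0.6× beads.

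For many samples, emulsion PCR gives the same separation in one tube. Test it on spare DNA first, since long products need generously sized droplets and the emulsion must survive cycling. Adding BSA helps protect the polymerase. Small yields per droplet may mean a second emulsion round.

If dimer persists, remove free adapters before PCR, adding carrier to protect your few molecules. Putting the same tag on both ends and using one primer also helps, because short products fold shut and amplify poorly.

Count distinct molecules rather than reads when estimating abundance, and keep amplified DNA well away from your setup bench.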